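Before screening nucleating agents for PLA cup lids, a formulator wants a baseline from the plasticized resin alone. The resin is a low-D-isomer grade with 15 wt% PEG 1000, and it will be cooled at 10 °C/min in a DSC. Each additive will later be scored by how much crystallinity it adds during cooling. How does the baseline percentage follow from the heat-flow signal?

A hasty baseline would come out too high and hide part of an additive's benefit. This resin cools to α, but its peak below 100 °C and its exotherm ahead of melting invite the α′ enthalpy.

To size the error, let a fraction X of the PLA be crystalline at T (°C). Its enthalpy lies below that of the melt by XΔh(T). Integrating from the melt to T against the extrapolated melt baseline measures this difference, Q, per gram of PLA. Hence X = Q/Δh(T).

The divisor depends on the form, with Δhα = 45.7 + 0.74T − 0.0011T² and Δhα′ = 20.9 + 0.74T − 0.0011T² J/g. Dividing heat from α by Δhα′ returns X multiplied by Δhα/Δhα′. At 90 °C, that factor is about 103/79, or 1.3.

Q alone cannot fix both the amount and the form. Reheating can create further crystals, so it requires its own assignment. The missing information comes from X-raying a specimen taken out after cooling, and matching its (110)/(200) and (203) positions to neat PLA crystallized at 85 °C (α′) or 140 °C (α).

The formulator should confirm α this way, set the baseline at Q/Δhα and give each nucleated blend the same check before scoring it.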